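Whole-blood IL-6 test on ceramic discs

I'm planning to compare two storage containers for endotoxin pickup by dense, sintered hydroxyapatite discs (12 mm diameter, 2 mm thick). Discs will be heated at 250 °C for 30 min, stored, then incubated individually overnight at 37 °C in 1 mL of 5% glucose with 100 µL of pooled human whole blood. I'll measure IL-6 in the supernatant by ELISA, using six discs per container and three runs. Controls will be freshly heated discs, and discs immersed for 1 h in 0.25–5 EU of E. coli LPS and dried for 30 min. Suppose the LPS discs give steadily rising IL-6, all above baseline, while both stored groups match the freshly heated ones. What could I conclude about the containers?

The ELISA responds to IL-6 that living monocytes have released and that remains in the supernatant. Endotoxin triggers that release, but other pyrogens or the ceramic surface could contribute. Freshly heated discs account for the surface, and since the stored discs show no excess, there is no additional signal to explain. Clean discs would give exactly this pattern, so the question is whether contaminated ones could give it too.

Hydroxyapatite can bind both LPS and proteins, and could thus hide the stimulus or remove the IL-6. The glucose diluent might also weaken the cells' response. To produce a false negative, these effects would have to erase the signal from a small endotoxin load. Yet LPS dried onto the same ceramic and tested in the same medium gives a graded response, with even the lowest dose above baseline. Moreover, a dense disc has only about 3 cm² of surface, facing milligrams of competing plasma protein. Any losses are evidently too small to blind the assay.

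A second concern is that immersion probably leaves only part of the offered LPS on each disc. This prevents an exact calibration in EU per disc, but it errs in the safe direction: if less than 0.25 EU was retained and still detected, the assay is more sensitive than its nominal lowest standard.

The supported conclusion is that neither container added detectable endotoxin or other IL-6-inducing contamination under the storage conditions and duration tested. Any pickup was below the activity of a disc exposed to 0.25 EU of E. coli LPS. Both containers performed acceptably at that limit, and the data give no reason to prefer one, although smaller amounts or differences below the limit remain possible.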